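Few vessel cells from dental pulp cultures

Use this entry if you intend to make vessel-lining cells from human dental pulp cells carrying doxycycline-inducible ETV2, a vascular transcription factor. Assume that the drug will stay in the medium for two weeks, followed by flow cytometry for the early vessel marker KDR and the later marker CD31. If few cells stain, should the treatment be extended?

Compare schedules before extending it, because more induction can help or hurt. In human fat-derived cells, ten days of ETV2 with TGF-β inhibition turns on KDR in about half, and withdrawal then improves maturation. In a heat-inducible zebrafish line, however, four body-wide pulses 12 hours apart erase the muscle-to-vessel response that one produces. If pulp cells react like those embryos, extra treatment would cost you cells.

Split one batch into uninduced wells, a brief single pulse, and continuous exposures of, say, three, ten and fourteen days. Sample as each exposure ends. Then withdraw doxycycline from half of each continuous group's remaining wells, keep it in the others, and measure both several days later, alongside the pulsed and uninduced wells. Record viability, KDR and CD31 throughout.

*Can I count on this to fix my yield, and what if every well is poor?*

No, it ranks schedules but cannot guarantee that pulp cells convert. If all fail, confirm ETV2 expression and revisit the medium before adding days. Otherwise, adopt the schedule giving the most living cells at the maturity you need.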